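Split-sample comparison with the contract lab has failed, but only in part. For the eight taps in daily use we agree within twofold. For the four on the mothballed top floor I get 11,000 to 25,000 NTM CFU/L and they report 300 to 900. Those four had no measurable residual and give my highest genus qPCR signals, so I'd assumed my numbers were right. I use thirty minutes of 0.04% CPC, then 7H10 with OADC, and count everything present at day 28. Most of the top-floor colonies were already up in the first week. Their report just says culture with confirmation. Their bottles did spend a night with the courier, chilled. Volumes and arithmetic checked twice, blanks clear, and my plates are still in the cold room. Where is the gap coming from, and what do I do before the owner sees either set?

Most likely you're counting non-mycobacteria that survived CPC. Stagnant water without residual often carries enough background to dominate antibiotic-free plates, first-week growth is suspicious, and only their counts are confirmed. High qPCR signals don't identify your colonies, since stagnation can raise both NTM and competitors.

Acid-fast stain about 20 random colonies per top-floor tap from your stored plates, covering each type proportionally, and more if few are positive. Confirm positives by genus PCR. Recalculate using each tap's confirmed fraction. Only a few percent confirming would close the gap, though competitors may still mask NTM.

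If most confirm, you have rapid growers that their decontamination may be killing, or their plates were overgrown. Either way, request their method and raw counts, then repeat the split with matched treatment, adding heterotrophic plate counts to flag heavy background and antibiotic-containing medium in parallel. One chilled night is unlikely to explain it.

Hold both top-floor sets until then, telling the owner that confirmation is pending and the floor needs flushing and retesting before reuse.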